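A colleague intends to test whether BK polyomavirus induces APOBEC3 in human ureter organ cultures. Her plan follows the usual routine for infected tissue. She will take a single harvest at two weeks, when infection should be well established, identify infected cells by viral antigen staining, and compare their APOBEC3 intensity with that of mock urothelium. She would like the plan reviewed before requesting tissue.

This plan is likely to report little induction in tissue that would have responded strongly. At two weeks, viral antigens are widespread while APOBEC3 has barely appeared. At three, infected cells are still plentiful and APOBEC3 is extensive around those being expelled from the epithelium. Most responding cells have no detectable viral protein, so her scoring rule would miss them even then.

She should aim for about day 21, label APOBEC3 together with VP1 or large T antigen, and count the surrounding antigen-negative cells as well as the infected ones. Inclusions, dissolving nuclei and departing VP1-positive cells offer a reasonable check on the stage.

Her cultures may not keep exactly that pace. A pilot with one donor, using infected and mock pieces at days 14 and 21 and a positive staining control, should come first. Viral staining with neither extrusion nor APOBEC3 would make a longer culture worth trying. If signal around extrusion sites at day 21 exceeds both the earlier harvest and mock, she should commit the remaining tissue to that day.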